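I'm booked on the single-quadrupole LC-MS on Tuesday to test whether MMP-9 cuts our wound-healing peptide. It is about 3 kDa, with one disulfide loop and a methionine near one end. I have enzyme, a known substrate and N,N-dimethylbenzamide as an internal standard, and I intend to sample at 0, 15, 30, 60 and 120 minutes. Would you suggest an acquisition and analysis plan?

Build the run around counting every full-length form. Your methionine may oxidize, sometimes in close to half the molecules over two hours, and watching only the starting mass would make that look like proteolysis.

1. Put the internal standard in the reaction, withdraw time zero before adding MMP-9, and quench aliquots with an equal volume of 0.5 M EDTA. Digest the known substrate alongside.

2. Survey the first and last aliquots by full scan. Then monitor the unmodified peptide and any +16 or +32 Da forms, keeping the same charge states throughout.

3. Record these in every aliquot. A no-enzyme tube may miss oxidation associated with the enzyme stock, and how often that happens is unknown.

4. Reduce any doubtful sample. A cut within the loop adds 18 Da, easily confused with 16 at high charge, but only the cut peptide splits.

5. Add the unmodified and oxidized areas, divide by the internal standard area, and plot the percentage of the initial value. Show oxidation separately.

Conclude cleavage if this sum drops as fragments rise. An unchanged sum without fragments supports resistance if the known substrate was digested.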